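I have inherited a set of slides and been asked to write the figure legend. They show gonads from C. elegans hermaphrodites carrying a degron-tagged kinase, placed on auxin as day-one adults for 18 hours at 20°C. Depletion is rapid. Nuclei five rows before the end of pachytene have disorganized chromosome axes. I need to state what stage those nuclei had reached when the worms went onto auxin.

Counting back one row per hour would give row 23, in early pachytene. But these nuclei were slowing down, so I need to retrace each region separately. The seven rows back to row 12, at 0.57 rows per hour, use about 12.3 hours. The remaining 5.7 hours, at 0.79, cover 4.5 rows. They therefore started 16 or 17 rows from the end, already in mid-pachytene, and I cannot claim an early pachytene requirement. These rates are approximate and come from auxin-free animals, so I will check them by tracking photoconverted histone bands on auxin.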